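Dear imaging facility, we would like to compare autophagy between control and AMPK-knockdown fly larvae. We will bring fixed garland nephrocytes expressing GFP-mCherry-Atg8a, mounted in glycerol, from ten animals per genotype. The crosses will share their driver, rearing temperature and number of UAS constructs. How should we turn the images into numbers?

Dear colleagues, you want a rate from a still picture, and what a compartment holds depends on losses as well as gains. Mouse macrophages, for example, can reach normal numbers at an inflamed site despite moving poorly, possibly because their exit slows too.

Your cells probably destroy the reporter so fast that active autophagy leaves them faint, without large vesicles. Our spot counter could therefore call the more active genotype less active.

We suggest mean background-subtracted GFP across each whole cell, leaving out mCherry, which is inconsistent here. Average per animal, divide by the control mean, and interpret a reduction as more autophagy. Experience varies among labs, so please bring Tor RNAi and Atg5 RNAi samples too. They should come out dimmer and brighter, respectively, at fixed, unsaturated settings.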